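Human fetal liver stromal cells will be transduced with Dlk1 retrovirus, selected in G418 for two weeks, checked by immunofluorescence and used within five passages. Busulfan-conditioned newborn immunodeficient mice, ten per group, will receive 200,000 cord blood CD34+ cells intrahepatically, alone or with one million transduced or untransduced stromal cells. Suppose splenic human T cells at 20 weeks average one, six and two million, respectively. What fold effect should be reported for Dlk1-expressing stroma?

The three means separate two contributions. Ordinary stroma raises splenic T cells from one million to two million, and Dlk1-transduced stroma raises them to six million. The untransduced group is therefore the relevant comparator, because the comparison with CD34+ cells alone includes the benefit of adding any stroma.

If that reading proved wrong despite good immunofluorescence, the unseen step would most likely be transduction and selection. Staining confirms Dlk1 expression but does not show that the cells are otherwise unchanged. Dlk1 can influence differentiation, so a change of identity is conceivable. However, wholesale conversion to another cell type within five passages is unlikely, and subtler changes caused by Dlk1 would be part of the effect being measured.

The vector or two weeks in G418 could also enrich a more supportive subpopulation. To explain the whole result, that alone would have to triple T cell numbers at 20 weeks. A modest contribution is possible, but nothing given suggests one so large in a pooled, early-passage culture. An empty-vector group selected in parallel would be needed to assign the entire difference to Dlk1 itself, although the comparison between the two cell preparations holds without it.

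The figure to report is a threefold increase in splenic human T cells with Dlk1-transduced stroma relative to untransduced stroma, six million against two million. The sixfold increase over CD34+ cells alone can be given separately as the combined effect of adding stroma and modifying it.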